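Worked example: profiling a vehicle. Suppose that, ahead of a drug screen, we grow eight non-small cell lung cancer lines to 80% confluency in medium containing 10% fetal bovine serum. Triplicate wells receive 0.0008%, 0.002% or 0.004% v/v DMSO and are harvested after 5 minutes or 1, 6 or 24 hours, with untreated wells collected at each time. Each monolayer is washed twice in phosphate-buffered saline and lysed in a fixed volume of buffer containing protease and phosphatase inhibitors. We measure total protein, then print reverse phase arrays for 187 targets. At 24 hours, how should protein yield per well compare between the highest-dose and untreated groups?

The highest dose, 0.004% v/v, is about 44 mg of DMSO per litre, or 0.56 mM. It adds roughly 0.2% to the osmolarity of the medium. DMSO crosses membranes quickly and is not appreciably concentrated by cells, so exposure stays near that level throughout.

The first question is whether this could kill cells or slow growth enough to lower the yield. Growth inhibition over a day generally needs something like 0.5–1% DMSO or more, over a hundred times this dose. Even the customary 0.1% vehicle is 25 times higher. For cells doubling roughly every 30 hours, a 10% protein deficit at 24 hours would require growth to slow by about a fifth, which is implausible at this concentration. Cultures starting at 80% confluency will also become crowded during the day, tending to narrow any small growth difference.

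Residual serum could in principle obscure the comparison, since the medium contains roughly 4 mg of protein per millilitre, against a few hundred micrograms of cellular protein in a six-well monolayer. However, if each aspiration leaves about 50 µl and each wash uses 2 ml, two washes reduce roughly 200 µg of dissolved carryover to well under 1 µg. Serum adsorbed to the plastic adds a little more, equally in both groups. Neither contribution would hide a meaningful loss of cells.

Protein yield per well at 24 hours should therefore be essentially the same in the 0.004% and untreated groups, within ordinary well-to-well variation. Yields will differ between lines and will probably exceed those at the early harvests, but the treated-to-untreated ratio within each line should be close to one. Individual proteins or phosphorylation sites could still shift on the arrays without measurably changing total protein.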